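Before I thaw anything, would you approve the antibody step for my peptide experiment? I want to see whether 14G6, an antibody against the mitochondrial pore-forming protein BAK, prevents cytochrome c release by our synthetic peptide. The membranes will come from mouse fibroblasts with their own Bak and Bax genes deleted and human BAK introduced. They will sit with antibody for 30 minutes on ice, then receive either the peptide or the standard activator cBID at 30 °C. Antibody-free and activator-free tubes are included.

Labeling these results "mouse BAK" would get the target wrong. In fibroblast membranes, mouse BAK needs a 30 °C pre-incubation for 14G6 to block it efficiently, so an ice step understates inhibition. Your cells, however, make only human BAK, which 14G6 blocks after pre-incubation on ice. The species of the protein is what counts.

Keep your 30 minutes on ice, add the peptide or cBID afterward, and compare each tube with its antibody-free partner. Thaw the cells and run it as written.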